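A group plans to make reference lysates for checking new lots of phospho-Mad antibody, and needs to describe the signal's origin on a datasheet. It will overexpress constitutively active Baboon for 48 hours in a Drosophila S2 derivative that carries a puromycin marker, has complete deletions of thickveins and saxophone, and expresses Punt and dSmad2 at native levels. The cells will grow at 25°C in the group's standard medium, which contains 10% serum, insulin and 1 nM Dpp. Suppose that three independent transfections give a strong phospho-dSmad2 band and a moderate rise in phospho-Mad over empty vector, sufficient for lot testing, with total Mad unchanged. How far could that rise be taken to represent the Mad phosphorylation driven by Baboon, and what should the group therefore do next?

The main reason to doubt the attribution would be the Dpp in the medium. Dpp ordinarily drives Mad phosphorylation, and overexpressed Baboon might alter that response, for example by competing for Punt. However, Dpp needs Thickveins or Saxophone for that route, and both are completely deleted. Punt does not itself phosphorylate Mad's tail, and Baboon is the fly's only other type I receptor of this family. The same deletions exclude Baboon recruiting those receptors or inducing another ligand that acts through them.

Serum, insulin and the puromycin marker are shared with the empty-vector control, so they cannot by themselves explain the difference. Unchanged total Mad excludes a simple increase in substrate, and three independent transfections make a chance result unlikely.

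Is Mad a plausible substrate? Baboon prefers dSmad2, but activin-type receptors can also phosphorylate Mad-type Smads, particularly when strongly active. A strong phospho-dSmad2 band alongside a moderate phospho-Mad rise fits that preference.

The related phosphorylated tails do make antibody cross-reaction with dSmad2 conceivable. Nothing you describe indicates it, though, and I take the band to have been identified with an antibody already validated for phospho-Mad, as any reference for new lots requires.

You can therefore attribute the rise over empty vector to Baboon with high confidence. Direct phosphorylation is the likeliest mechanism, although a 48-hour expression experiment does not prove it and the datasheet need not claim it. The group should go ahead and prepare the paired lysates as planned, describing the signal as “Mad phosphorylation induced by constitutively active Baboon in S2-derived cells lacking thickveins and saxophone, relative to empty vector in the same medium.”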